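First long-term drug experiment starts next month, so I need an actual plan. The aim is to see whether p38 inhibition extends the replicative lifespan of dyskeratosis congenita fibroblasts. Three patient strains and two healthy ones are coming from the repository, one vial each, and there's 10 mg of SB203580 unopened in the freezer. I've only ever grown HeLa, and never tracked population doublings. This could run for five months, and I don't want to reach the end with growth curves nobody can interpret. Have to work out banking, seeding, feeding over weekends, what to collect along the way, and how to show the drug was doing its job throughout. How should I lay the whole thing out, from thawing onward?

Thaw a healthy strain first for practice, using the repository's medium. Test all five for mycoplasma and bank six early vials each. Dissolve SB203580 to 10 mM in DMSO (2.65 ml for 10 mg free base) and freeze single-use aliquots.

Run three flasks each of 2.5 µM drug and matched DMSO per strain. Feed daily, or Monday, Wednesday and Friday throughout if weekends are impossible. Seed 5,000 cells/cm², counting and reseeding weekly, sooner if 80% confluent. Sum doublings as log2(harvested/seeded) and plot against days. Define arrest beforehand as under one doubling in three weeks.

Monthly, freeze cells, save DNA for telomere length and stain for senescence-associated β-galactosidase. Also blot total MK2, p38's direct substrate, from spare wells with and without anisomycin just before Monday's feed, to show inhibition lasts. Its upper, activated band should be present with DMSO and lost with drug. Other kinases may keep HSP27 phosphorylated, so rely on phospho-HSP27 over total HSP27 only in strains where it tracks MK2. Start patient strains promptly, since they may senesce within weeks.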